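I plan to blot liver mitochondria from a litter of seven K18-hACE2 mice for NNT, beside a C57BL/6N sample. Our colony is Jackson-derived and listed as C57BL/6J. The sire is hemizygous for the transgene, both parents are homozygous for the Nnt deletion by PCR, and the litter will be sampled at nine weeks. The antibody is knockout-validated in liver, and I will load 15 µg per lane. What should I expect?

A cross-reacting band would ordinarily complicate the prediction, but your antibody has been validated in this tissue.

Predicting a protein in a line of hybrid origin can also go wrong, since an allele from either founder strain may still be circulating. That probably explains why some Jackson-derived K18-hACE2 mice have intact Nnt despite their label. With only the paperwork, I would say that either result was plausible and ask for each animal's genotype.

Yet a pup can inherit an intact copy only from a parent that has one, and your PCR shows that neither does. All seven are deletion homozygotes and need no individual testing. Run the blot as planned, expecting full-length NNT in the C57BL/6N lane and none in the litter.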